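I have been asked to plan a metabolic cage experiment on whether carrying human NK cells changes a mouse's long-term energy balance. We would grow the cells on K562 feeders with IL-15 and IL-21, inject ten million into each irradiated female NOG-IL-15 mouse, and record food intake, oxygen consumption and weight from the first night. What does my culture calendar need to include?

If I feed cytokines right up to harvest, my recordings will open with a transient weight drop at one to two days, its depth depending on the donor. I could mistake that culture effect for the cost of carrying NK cells. Washing the cells and leaving out every cytokine for the last 2–4 days prevents the drop without lowering engraftment. Labs differ in what they find, so I will pilot rested and unrested halves of one culture, following weight and blood counts. My calendar gets a wash and two cytokine-free days unless that pilot fails.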